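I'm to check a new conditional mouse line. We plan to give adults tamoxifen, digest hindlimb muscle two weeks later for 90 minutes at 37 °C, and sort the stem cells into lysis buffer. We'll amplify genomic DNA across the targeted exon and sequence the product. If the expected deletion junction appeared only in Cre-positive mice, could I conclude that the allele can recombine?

The cells will be alive through a long dissociation, and anything they do in response could masquerade as an original trait. Here digestion will activate p38 and JNK, which lower survival and engraftment. For a transplant, I'd use 10 µM SB202190 plus 2.5 µM SP600125 and stop at 40 minutes.

To mislead me, though, that response would have to be able to produce my result. Stress can change transcripts and kill cells, but it can't create a precise Cre junction in their DNA. I'm asking only whether that junction exists, so losing some cells wouldn't weaken a positive finding.

I could conclude that the allele recombines. I'll use the ordinary 90-minute digest, without inhibitors, and sequence as planned.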